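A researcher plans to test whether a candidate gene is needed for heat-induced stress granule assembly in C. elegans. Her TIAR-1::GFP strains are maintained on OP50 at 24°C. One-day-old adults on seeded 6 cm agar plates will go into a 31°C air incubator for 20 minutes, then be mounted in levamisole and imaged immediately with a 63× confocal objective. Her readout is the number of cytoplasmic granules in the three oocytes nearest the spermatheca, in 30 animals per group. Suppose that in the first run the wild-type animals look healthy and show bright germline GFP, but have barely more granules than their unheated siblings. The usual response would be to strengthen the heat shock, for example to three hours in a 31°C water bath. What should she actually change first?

We should first ask whether a real response could be hidden. Levamisole and time under a coverslip can stress oocytes, which might raise the control count. But both groups are mounted alike and imaged immediately, and nothing we are told suggests that the controls are full of granules. Could the granules dissolve before we look? Immediate imaging makes that unlikely too. Bright germline GFP argues against silencing, and a 63× confocal objective should resolve ordinary stress granules.

Growth at 24°C might blunt the response through acclimation. However, rearing the worms cooler would change their development and could weaken germline transgene expression, so we would want evidence before trying that.

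Now, how different were the heated animals from their siblings? The incubator air was at 31°C, but worms take the temperature of their agar, and air warms agar slowly. If we assume a thermal time constant of ten minutes, a plate starting at 24°C reaches about 28.4°C after ten minutes and only 30°C as we take it out. The animals may never have reached the intended temperature, which is itself a fairly mild shock. Their healthy appearance fits that reading, although it does not prove it.

A water bath removes most of the lag, and a longer exposure gives granules time to form. Might three hours simply wreck the oocytes? Adults generally tolerate that long at 31°C, so this is no reason to hold back in a wild-type trial.

So we can be fairly confident that too little heat is the problem and that the usual response is right. She should strengthen the shock first, putting sealed plates in the 31°C water bath for three hours and establishing the wild-type response before testing the candidate gene. Because sealing and submersion could add stress of their own, the unheated siblings should spend those hours sealed in a 24°C bath.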